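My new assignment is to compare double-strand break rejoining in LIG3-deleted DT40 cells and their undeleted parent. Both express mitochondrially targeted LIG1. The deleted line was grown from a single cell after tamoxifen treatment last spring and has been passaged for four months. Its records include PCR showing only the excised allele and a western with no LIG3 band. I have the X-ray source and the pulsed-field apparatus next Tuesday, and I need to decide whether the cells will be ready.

Is there any reason to distrust the usual genotype and blot? There would be in the days just after induction. Extract ligation can then collapse by days 2 to 3 while the band persists, and unrescued cells begin dying around day 4. In that case I would pick the day using plasmid joining in whole-cell extracts, which mainly reflects LIG3. Labs have had mixed results with that mismatch, so I would check activity against the blot in any fresh induction.

But this is a clone that has been dividing for four months without the gene. Any inherited protein was diluted away long ago, and mitochondrial LIG1 keeps the cells alive. There is no decline to follow and no window to catch. The PCR and blot agree, and I can take them at face value. Tuesday is fine.

1. I'll confirm the identity of the working cultures with our routine PCR and western, including the parent as a positive control.
2. I'll keep both lines in exponential growth at matched densities and check viability on the day.
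3. I'll irradiate them on ice at the same dose, keeping unirradiated samples for background and taking a time-zero sample immediately.
4. I'll return the rest to warm medium and collect cells at intervals over the next several hours.
5. I'll embed and lyse the cells in agarose, run the gel and measure the fraction of DNA released from each plug. After subtracting background, I'll express each value relative to time zero.
6. I'll repeat with independent cultures and compare the curves.

If the lines rejoin equally well, that is believable, since LIG4 handles most breaks and LIG1 can support the alternative pathway. A question specifically about alternative joining would need canonical joining disabled as well. For the comparison I was given, I'll keep the booking and split the cells on Monday.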